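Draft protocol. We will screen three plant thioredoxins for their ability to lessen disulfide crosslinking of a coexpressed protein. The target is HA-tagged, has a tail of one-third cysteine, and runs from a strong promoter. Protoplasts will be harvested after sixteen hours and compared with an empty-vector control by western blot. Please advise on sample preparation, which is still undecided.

Comments. With so many possible links, the oligomer band may be full long before crosslinking is. A measurement at its ceiling barely responds when its input falls. Chemical modification of an ion channel can behave this way: cutting the active reagent sharply hardly slows it, probably because a slow movement of the protein sets the pace.

Here, one surviving bond probably keeps a subunit attached, so a thioredoxin could remove most and be discarded as inactive.

Compare under partial reduction, allowing that a normally complete 4% β-mercaptoethanol may be only partial for this target.

1. Lyse without reductant, blocking free thiols with 100 mM N-ethylmaleimide.
2. Split each lysate into a trial series of 0, 1, 4, 10 and 30% β-mercaptoethanol.
3. Match protein concentrations and heat at 98°C for ten minutes.
4. Load samples beside the control at each dose, and transfer the wells too.
5. Repeat independently at a dose that leaves the control with clear monomer and oligomer.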